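When does a band prove what made it? I've been reading about mismatch repair assays, where cutting by PstI signals a repaired site. PstI can also nick unrepaired DNA, and if a repair nuclease nicks the other strand nearby, identical fragments result. Repair is overcounted.

Selections for self-cleaving DNA go wrong too. Carried-over salt lets some full-length strands fold and travel with the cleavage product, so they are collected as catalysts. In both cases, a position on a gel has two possible explanations and gets the expected one.

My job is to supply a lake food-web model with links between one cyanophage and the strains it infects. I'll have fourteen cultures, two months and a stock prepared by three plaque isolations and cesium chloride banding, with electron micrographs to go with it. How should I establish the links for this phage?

Again, identity would hang on properties that aren't unique, so separate contributors could merge unnoticed. Density and shape are my gel position, and "one phage" is my expected explanation. If there are two, I might draw a single generalist where the lake has two specialists.

The gel artifacts have known mechanisms and targeted controls. I have only the knowledge that distinct, identical-looking phages can remain together after three isolations and banding, even in lysates of single plaques. With the reason unknown, I need to examine the contents directly.

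I'll sequence nuclease-treated particles from the stock I assay, assemble all clean reads de novo, and count complete genomes. If one explains essentially all viral reads, it gets one node. If several appear, I'll screen fresh single-plaque lysates by genome-specific PCR and resequence any with a lone marker. For an inseparable pair, specific quantitative PCR should show which multiplies on each strain. Until then, every link starts from a node labelled "stock".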